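**Interpreting peaks after enzyme treatment**

An unchanged histone H1 band invites the conclusion that the protease SPRTN has not cut it. With short blunt DNA as activator, however, the enzyme mostly trims off a scrap of tail. The remainder can stay within the original gel band, where product is counted as substrate.

A crisp fluorescent DNA band can mislead too. When nicks are labelled with dye-bearing nucleotides, contaminants from the dye stock can run to the same place and exaggerate the labelling. Both bands hold more kinds of molecule than the reader supposes.

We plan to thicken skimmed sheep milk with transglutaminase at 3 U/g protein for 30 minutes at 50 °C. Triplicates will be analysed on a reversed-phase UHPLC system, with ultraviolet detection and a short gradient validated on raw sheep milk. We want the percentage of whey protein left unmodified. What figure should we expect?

The method assigns each time window to one protein, but treatment adds species that may share those windows. As with H1, reaction products could be scored as starting material. As with the dye, signal could come from another source, here the abundant casein. Survival may therefore read too high, even above 100%. A spin column that removes small dye impurities would not remove linked proteins.

In cow's milk, whey peaks can increase despite monomer loss, probably from co-eluting cross-linked products. Suspect this in sheep milk, and test it before accepting undiminished peaks.

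1. Prepare 0, 1, 2 and 3 U/g samples with identical heating.
2. Divide each whey area by the zero-dose area. Ratios above one, beyond repeatability, signal interference, while ratios near one settle nothing.
3. Run non-reducing 4–20% SDS-PAGE with standards, and take survival from calibrated densitometry of the monomers.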